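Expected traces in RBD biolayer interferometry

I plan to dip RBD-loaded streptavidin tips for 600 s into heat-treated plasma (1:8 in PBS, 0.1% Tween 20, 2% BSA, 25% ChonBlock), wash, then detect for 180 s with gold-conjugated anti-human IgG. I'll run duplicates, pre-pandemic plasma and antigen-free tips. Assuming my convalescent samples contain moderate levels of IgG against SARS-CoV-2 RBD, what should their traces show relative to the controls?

I start with what the instrument senses, which is a change in optical thickness at the tip. During the plasma dip, that could come from anti-RBD antibodies of any class or from other proteins sticking, with an offset from changing solutions. Even without specific IgG, I could therefore see some drift or rise. After washing, the gold conjugate asks a narrower question, namely how much human IgG remains, and amplifies the answer. Nonspecifically retained IgG, including heat-induced aggregates, could contribute, but the blockers should keep it low and the two controls would expose it.

Could so much blocker hide real binding? It would have to occupy most RBD epitopes persistently or sequester the antibodies. BSA and ChonBlock have no particular affinity for either, and their weak contacts should compete poorly with bivalent IgG. Extra viscosity might slow delivery modestly, but 600 seconds at only an eightfold dilution should capture plenty from a moderate responder. I don't expect meaningful masking.

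So I expect convalescent samples on RBD tips to rise gradually during the plasma step, perhaps only modestly above background, and retain most of their specific signal through the wash. With a small gold conjugate, they should then show a clear further rise, fastest initially and not necessarily reaching a plateau within 180 seconds. Large particles can invert the shift, so I'd check its direction on a known positive. Pre-pandemic plasma and antigen-free tips should stay nearly flat during detection, as would a sample lacking anti-RBD IgG. I'd zero at the start of detection, subtract the matching antigen-free trace, and expect moderate positives to lie clearly beyond the pre-pandemic range.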